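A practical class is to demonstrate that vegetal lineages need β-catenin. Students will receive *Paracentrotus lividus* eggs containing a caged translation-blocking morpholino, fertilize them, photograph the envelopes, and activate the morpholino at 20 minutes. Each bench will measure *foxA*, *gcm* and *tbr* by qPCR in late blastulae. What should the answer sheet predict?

The supply is cut only after some product has been made. Any response that reaches full strength on a small input will conceal such a cut. Honeybees, for instance, can respond equally to well and poorly learnt odours presented at high concentration, probably because even a weak memory then suffices.

Here the small input is β-catenin translated just after fertilization, which the morpholino leaves intact. Students will see *foxA* and *gcm* fall more than twofold while *tbr* holds, and may call the skeletogenic lineage independent.

It is dependent, but in this species 20 minutes of translation activates its genes to roughly control levels, even though the embryos become animalized. The other lineages need hours. Have each bench illuminate a second dish before fertilization, and predict loss of *tbr* in that dish alone.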